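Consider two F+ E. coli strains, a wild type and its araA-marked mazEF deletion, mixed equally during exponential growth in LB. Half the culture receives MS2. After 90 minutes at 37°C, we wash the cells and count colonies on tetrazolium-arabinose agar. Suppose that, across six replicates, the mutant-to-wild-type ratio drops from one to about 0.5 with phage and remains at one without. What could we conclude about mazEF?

Arabinose-marker competitions were developed for phage-free cultures. They assume that the marker is neutral and that a surviving cell gives one scorable colony, so both assumptions need checking with MS2.

The araA mutation could carry its own cost, but halving the ratio in roughly three or four generations would take a large one, and your phage-free culture shows none. The cost would have to appear only during infection. Arabinose catabolism has no evident connection to F pili or MS2 replication, and both arms meet the same indicator agar, so this is unlikely.

The colony assumption holds less exactly, because washing leaves intracellular phage and some infected cells will die after plating. However, these are real casualties of infection, and washing, dilution and spreading limit transmission to neighbours. Your counts therefore measure eventual colony-forming survival, which remains a fair comparison.

Assuming otherwise matched strains, I would conclude that the mazEF locus helps cells withstand MS2 exposure, giving about a twofold advantage in surviving descendants. Because both strains share one phage pool, the benefit goes preferentially to the carriers. Purely altruistic suicide would protect both competitors and would not explain this shift. The assay does not establish whether the advantage comes from MazF cleaving phage RNA or from an indirect effect, such as reduced adsorption.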